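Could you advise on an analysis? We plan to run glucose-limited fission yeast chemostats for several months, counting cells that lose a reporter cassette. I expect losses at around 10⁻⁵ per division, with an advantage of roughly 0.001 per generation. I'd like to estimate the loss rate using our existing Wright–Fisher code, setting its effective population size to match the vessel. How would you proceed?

Your existing code suits this job. The chemostat case that would concern me is a fast sweep, with an advantage near 0.1 per generation. There, Wright–Fisher gets selection right but returns a formation rate several times too high. Your advantage is a hundredth of that. With s near 0.001 and a rate around 10⁻⁵, it performs about as well as a model that explicitly tracks nutrient, growth and washout.

Convert your sampling times to generations by dividing elapsed time by ln(2)/D, where D is the dilution rate. Match the effective population size as you intended, and include a class for other beneficial mutants alongside the ancestor and the cassette-free cells. Choose priors that extend comfortably on both sides of your expectations, then estimate the loss rate and s together for each vessel. As with any fit, compare trajectories simulated from the posterior with your counts.

There is no need to build another simulator or scale the answer down. Run Wright–Fisher and report its loss rate and credible interval.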